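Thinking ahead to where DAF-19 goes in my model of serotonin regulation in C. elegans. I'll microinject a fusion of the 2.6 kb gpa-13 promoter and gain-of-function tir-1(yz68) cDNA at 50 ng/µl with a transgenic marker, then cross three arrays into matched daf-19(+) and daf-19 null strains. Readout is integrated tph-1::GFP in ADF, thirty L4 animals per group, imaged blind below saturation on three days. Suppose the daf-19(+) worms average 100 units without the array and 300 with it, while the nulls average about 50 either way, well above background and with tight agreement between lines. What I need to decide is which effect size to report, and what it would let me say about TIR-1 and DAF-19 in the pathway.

The informative comparison is how much the array adds within each genotype, because losing daf-19 already halves the baseline. Comparing 300 with 50 would mix that basal defect with the response to TIR-1. A detection floor is unlikely to explain the flat response, since the nulls are well above background and a proportional response would have reached an obvious 150 units.

The main alternative is that the gpa-13 promoter needs DAF-19, so the nulls never make the activated protein. Agreement between arrays wouldn't exclude this, as they share the promoter. However, expression would have to be lost almost entirely, or fall below a signalling threshold, to erase a threefold response from multicopy arrays. DAF-19 is chiefly needed for genes that build cilia, whereas neuron-specific signalling genes generally depend on cell identity factors, and the remaining tph-1::GFP shows that ADF is present and retains its identity. I think silencing is unlikely, although a gpa-13 promoter reporter in the nulls would check it directly.

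I would report the genotype-by-array interaction: threefold induction in daf-19(+) against about 1.0-fold in the nulls, giving a ratio of fold changes of about 3, with its confidence interval. Give the absolute gains of 200 and roughly zero alongside it, and report the halved baseline separately. You could say that activated TIR-1 requires DAF-19 to raise tph-1 expression in ADF, placing DAF-19 downstream or in a required parallel pathway. That would not establish direct regulation, or distinguish a signalling role for DAF-19 from a requirement for the cilia it builds.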